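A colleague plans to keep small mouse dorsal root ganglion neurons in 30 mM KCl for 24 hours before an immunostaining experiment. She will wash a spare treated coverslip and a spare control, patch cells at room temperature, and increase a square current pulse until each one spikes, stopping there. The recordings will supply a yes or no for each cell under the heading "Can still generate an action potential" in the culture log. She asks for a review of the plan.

Stopping at the first step-evoked spike causes trouble when the aim is to measure how much excitability changes after KCl. In these neurons, the treatment raises the current needed on a ramp and reduces firing to strong steps, while the smallest effective step usually shows no clear difference. A comparison of excitability would therefore need ramps as well as steps up to four times threshold.

Her log asks only whether a cell can produce an action potential. One spike settles that, and a step is the right stimulus, because treated neurons that fail on ramps still fire to steps. Extra sweeps would not change any entry. She can proceed as follows.

1. Rinse each coverslip into normal recording solution, so that cells are no longer being depolarized by high potassium when tested.
2. Obtain whole-cell recordings from small neurons, using the lab's usual seal and access criteria for both coverslips.
3. Switch to current clamp, balance the bridge, and bring each cell to −60 mV so that all start from the same voltage.
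4. Apply 1 s steps in 10 pA increments, going no higher than 1 nA.
5. Stop at the first clear action potential, save the trace, and enter a yes.
6. If no spike appears by the limit, check the recording quality. Enter a no if the recording is sound, and otherwise log a technical failure and patch another cell.
7. Give the number of cells that fired and the number tested for each coverslip, and describe the outcome as the ability to fire.

The measurement matches the question she is asking. The plan is approved as written, with steps to the first spike.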